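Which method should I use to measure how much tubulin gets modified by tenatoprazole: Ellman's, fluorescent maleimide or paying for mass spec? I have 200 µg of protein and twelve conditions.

Use fluorescent maleimide with a gel readout. You have about 16 µg per condition, enough for replicates, whereas Ellman's would consume it in one weak reading.

1. Treat 2 µg per replicate in reductant-free buffer, then remove the drug by spin desalting.
2. Denature in 1% SDS at pH 7 and label with 250 µM fluorescein maleimide for an hour in the dark.
3. Quench with DTT, run the gel and normalise fluorescence to subsequent Coomassie staining. Vehicle and NEM-blocked samples define 0% and 100% modification.

Tubulin has about 20 cysteines per dimer, so modifying one costs only 5% of the signal, within gel noise. If you expect just one or two sites, or need proof of an adduct, pay for mass spec on vehicle and your two strongest conditions. Reserve 40 µg for that.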